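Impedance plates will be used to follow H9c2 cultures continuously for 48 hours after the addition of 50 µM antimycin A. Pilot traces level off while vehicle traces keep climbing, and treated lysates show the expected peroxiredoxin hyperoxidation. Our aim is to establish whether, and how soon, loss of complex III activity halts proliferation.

Averaging replicate traces from one stock is customary, but it preserves that stock's peculiarities. Antimycin is fermentation-derived, and one lot can halt growth that others spare, despite saturating doses and matching hyperoxidation.

We will therefore put three lots, spanning at least two suppliers, on every plate with vehicle. Each will be analyzed separately, with nuclear counts to verify growth and oxygen measurements to verify blockade. We will assign the plateau to complex III only if the lots agree. If cells keep multiplying under any lot that blocks respiration throughout, blockade alone cannot explain it.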